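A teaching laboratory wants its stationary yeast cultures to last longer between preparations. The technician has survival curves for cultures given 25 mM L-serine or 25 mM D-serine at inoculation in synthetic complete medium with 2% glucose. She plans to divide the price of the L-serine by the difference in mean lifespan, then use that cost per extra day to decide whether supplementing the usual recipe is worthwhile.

Each measured lifespan arises from an untreated lifespan U plus a supplement's effect, so L = U + a and D = U + b. Hence L − D = a − b, which equals the desired gain only if b = 0. Being unable to replace L-serine does not guarantee that. Expect b near zero at 5 mM, but between zero and a at 10–30 mM, which would inflate her cost per day. This pattern has narrow support, so she should rerun both isomers alongside untreated cultures, estimate D − U with a confidence interval, and budget using cost/(L − U).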